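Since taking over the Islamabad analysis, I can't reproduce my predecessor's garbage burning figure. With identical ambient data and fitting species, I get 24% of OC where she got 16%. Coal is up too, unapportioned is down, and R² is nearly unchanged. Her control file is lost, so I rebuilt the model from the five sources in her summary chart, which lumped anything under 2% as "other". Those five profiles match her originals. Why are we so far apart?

You have probably left out a small source that she fitted and then lumped into "other", most likely natural gas or LPG combustion. A source can supply under 2% of OC but a large share of certain markers, in this case PAHs such as benzo[ghi]perylene. Without it, the model raises garbage burning and coal to explain those markers, and because they carry much more OC per unit marker, the unapportioned share shrinks. R² can barely move while this happens. Fitting triphenylbenzene does not hold garbage burning steady, since it is only one weighted constraint among many.

Add gas first, changing nothing else, and use a natural gas profile for LPG if necessary. The next candidate is vegetative detritus, which is rich in long-chain odd n-alkanes. Look in her profile library for anything beyond your five, add each in turn, then try them together. Garbage burning and coal should both fall as unapportioned OC recovers. Your residuals and the MPIN matrix, if your software gives it, will show which species are driving those two sources. Overpredicted triphenylbenzene suggests garbage burning is absorbing another source.

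If that fails, compare weighting. Different ambient or profile uncertainties, effective variance settings or source elimination can shift the answer with identical concentrations. Also check whether she averaged daily percentages or divided mean contributions by mean OC, and over which samples. Any surviving output for a single day would help, as it should list every fitted source.

Whether or not you recover 16%, use the most defensible source set, which in Islamabad includes gas even though it lacks a unique tracer, and report the spread as model sensitivity. Neither matching her figure nor leaving less OC unapportioned would by itself make a run right. Save each control file with its results.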